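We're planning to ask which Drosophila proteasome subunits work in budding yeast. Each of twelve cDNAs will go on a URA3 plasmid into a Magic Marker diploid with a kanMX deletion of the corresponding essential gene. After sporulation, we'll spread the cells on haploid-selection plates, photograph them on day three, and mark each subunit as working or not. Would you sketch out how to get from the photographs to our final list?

Your photographs will record only the haploids that grow visibly under selection. That readout can overlook around a third of genuine rescues, partial and native-gene rescues among them. Not every lab sees this, so test it with your fly constructs. Replate a few negatives with empty-vector and native-gene controls while dissecting tetrads from ordinary heterozygotes carrying the same plasmids. Even a tiny or third surviving spore counts if it resists G418 and fails on 5-FOA, showing the deletion and plasmid dependence. Unless both assays agree and native controls rescue, dissect every negative before making your list.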